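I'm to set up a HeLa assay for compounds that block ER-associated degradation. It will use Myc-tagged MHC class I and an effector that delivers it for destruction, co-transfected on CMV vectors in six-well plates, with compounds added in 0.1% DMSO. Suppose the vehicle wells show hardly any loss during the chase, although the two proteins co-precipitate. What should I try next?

I notice that I'd be timing the disappearance of something I'm forcing the cell to mass-produce. Removal depends on partners in limited supply, so surplus copies may simply wait. Microscopists meet a similar pattern in Dictyostelium amoebae, where an overproduced protein can seem fixed at the centrosome although it normally visits only briefly. The mechanism needn't be the same, but exaggerated persistence is what I should look for.

My lingering protein would be class I. I supply it and the effector, while the cell supplies the factors that ubiquitinate it and pull it from the membrane. If those are fully occupied, there is little loss for an inhibitor to prevent, and useful compounds would score as inactive.

So adding effector won't be my next move. CMV-driven class I can remain largely stable with plenty of effector bound, probably because those downstream factors are saturated. I'll put it under the weaker SFFV U3 promoter and try 50 to 500 ng per well, balancing with empty vector. I'll keep a low, reliably measurable dose where the fraction remaining has levelled off, then titrate the effector and confirm turnover with another chase.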